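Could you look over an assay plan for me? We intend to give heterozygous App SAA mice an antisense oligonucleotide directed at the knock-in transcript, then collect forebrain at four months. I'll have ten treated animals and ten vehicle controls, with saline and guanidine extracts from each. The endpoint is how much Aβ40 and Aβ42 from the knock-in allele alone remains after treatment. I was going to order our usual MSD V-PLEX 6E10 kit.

Your usual kit suits this endpoint. I would steer you to the 4G8 version if you wanted the most sensitive Aβ measurement in four-month-old homozygous App SAA brain, where it outperforms 6E10 despite the Arctic mutation in its epitope. But your mice have a wild-type allele whose product you need to exclude. 4G8 detects mouse Aβ too, so even complete silencing of the knock-in allele would leave a signal. Human-selective 6E10 counts the peptide you care about.

Here is how I would run it.

1. Extract every forebrain at the same ratio of buffer to tissue.
2. Use pooled vehicle extract to select dilutions that leave room to measure a decrease, starting with neat saline extract and guanidine extract at 1:20.
3. Put both groups on each plate, in duplicate, and normalize to tissue weight.
4. For each peptide and fraction, calculate percent remaining as 100 × treated mean ÷ vehicle mean.

Both groups make the same knock-in peptides, so you can compare their readings directly. Go ahead and order the 6E10 kit.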